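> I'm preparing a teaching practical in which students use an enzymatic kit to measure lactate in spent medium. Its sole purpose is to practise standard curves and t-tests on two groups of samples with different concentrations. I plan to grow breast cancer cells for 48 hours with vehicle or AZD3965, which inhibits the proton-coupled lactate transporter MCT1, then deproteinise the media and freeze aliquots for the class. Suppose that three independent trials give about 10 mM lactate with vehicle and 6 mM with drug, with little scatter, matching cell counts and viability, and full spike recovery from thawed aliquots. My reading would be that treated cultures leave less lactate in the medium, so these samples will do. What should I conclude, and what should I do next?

What I need from these samples is two sets of tubes that reliably read differently in a lactate assay, so any objection has to threaten that.

Could the gap be a measurement artefact? Carried-over drug or deproteinising reagent might inhibit the kit's enzymes, but then spiked lactate would read low too, and recovery is full. Lactate dehydrogenase from serum or cells might alter the samples in storage, but I am removing protein before freezing, and lactate itself keeps well frozen. The recovery test also used thawed aliquots, which is what the students will handle.

Could the treated flasks simply contain fewer living cells? Counts and viability match, and even a difference there would leave me with usable teaching samples.

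The mechanism is less certain. I know, as background, that many breast cancer lines express MCT4, which can keep exporting lactate when MCT1 is blocked. That might have erased the difference, but three independent trials say it has not. MCT1 also carries lactate in both directions, and an endpoint concentration cannot separate production, export and reuptake. However, my reading says only that less lactate is left in the medium, which is exactly what was measured. Settling the mechanism would change nothing in the practical.

That leaves the classroom itself. Both concentrations exceed the working range of many kits, but whatever dilution worked in my trials will work for the class. Beginners will add scatter, yet a 4 mM gap is large beside pipetting errors of perhaps ten percent, so a few readings per group should usually reveal it. Repeated readings of one batch would compare those media and say little about the drug in general, but comparing two sets of concentrations is all this exercise asks.

None of these doubts holds up, and I am very confident that the samples suit their purpose. I conclude that treated cultures leave about 40% less lactate in the medium under these conditions. I will freeze the class aliquots and run the practical as planned.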